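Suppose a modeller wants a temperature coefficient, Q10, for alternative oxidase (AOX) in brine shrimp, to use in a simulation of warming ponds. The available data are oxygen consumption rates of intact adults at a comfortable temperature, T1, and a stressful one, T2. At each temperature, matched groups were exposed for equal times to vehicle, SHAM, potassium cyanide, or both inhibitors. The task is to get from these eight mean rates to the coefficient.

The customary estimate, vehicle minus SHAM, fails whenever SHAM changes other oxygen consumption. Write the vehicle rate as V = C + A + R, for cytochrome, AOX and residual consumption. SHAM removes A but changes the rest by X, giving S = C + R + X. Thus V − S = A − X.

High doses can more than double an unstressed animal's consumption, making this estimate negative. Stress can shrink or reverse X, so its temperature dependence would be credited to AOX.

Cyanide removes C and lets AOX run at a new rate, A*, so K = A* + R, which can itself exceed V. Both inhibitors together leave B = R. Therefore K − B = A*, provided SHAM fully blocks AOX and leaves R unchanged under cyanide.

If both differences are clearly positive, Q10 = [A*(T2)/A*(T1)]^(10/(T2 − T1)).

This coefficient describes apparent capacity only. Simulating normal flux requires oxygen isotope discrimination. Evidence for stimulation is inconsistent across laboratories, so examine S − V and K − V in these shrimp at both temperatures.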